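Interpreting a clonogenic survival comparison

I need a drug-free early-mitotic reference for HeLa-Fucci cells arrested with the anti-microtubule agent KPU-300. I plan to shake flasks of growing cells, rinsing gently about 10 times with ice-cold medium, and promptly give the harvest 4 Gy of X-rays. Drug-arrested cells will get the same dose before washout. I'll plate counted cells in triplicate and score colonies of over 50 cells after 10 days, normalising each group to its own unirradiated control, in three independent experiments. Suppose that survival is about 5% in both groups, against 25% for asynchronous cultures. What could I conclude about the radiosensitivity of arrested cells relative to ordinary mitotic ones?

The comparison depends on what the shake-off harvest contains. Shaking selects for weak attachment, which persists from prometaphase through telophase and into the first part of G1, before the daughters respread. Rounded early-mitotic cells are available for only roughly half an hour, and dividing or newly divided cells remain loose for a comparable time. Repeated rinsing is therefore likely to collect a substantial share of the latter. Ice-cold medium stops further progression, but cannot remove cells that have already divided.

Only modest contamination is needed to matter, because early G1 HeLa cells are considerably more resistant than mitotic ones. Taking 25% as a rough survival for the contaminants, a harvest containing 10% of them would get 2.5 of its 5 percentage points from that minority, leaving true mitotic survival near 2.8%. At 15% contamination, mitotic survival would be about 1.5%. The low overall survival argues against a mostly interphase harvest, but it readily accommodates a two- to threefold error. Joined daughters counted as one unit would raise apparent survival further, since either can found the colony. Normalising to unirradiated controls corrects plating efficiency, but removes neither effect.

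Chilling itself is a smaller concern. Cold disassembles spindles, but brief exposure is largely reversible, and any loss of viability is shared by the unirradiated control.

The supported conclusion is that arrested cells surviving the drug have about fivefold lower survival at 4 Gy than asynchronous cells, and resemble a mitosis-enriched harvest. Equality with ordinary early-mitotic cells is not established, because the reference probably overestimates their survival, and they could be more sensitive than the arrested cells. Fucci offers a direct remedy, as early-mitotic cells are bright green and lose that signal on leaving mitosis. The harvest should be kept cold, sorted for bright green single cells, checked by chromosome morphology or phospho-histone H3, and then irradiated. If that fraction also gives 5%, mitotic synchronisation would adequately explain the sensitisation at this dose.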